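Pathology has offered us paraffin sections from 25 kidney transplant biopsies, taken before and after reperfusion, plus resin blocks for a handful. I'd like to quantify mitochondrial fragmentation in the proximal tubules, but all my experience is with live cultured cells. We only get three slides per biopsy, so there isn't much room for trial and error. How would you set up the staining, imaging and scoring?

I'd use immunofluorescence with blinded, per-tubule grading, optimised first on spare kidney processed by the same pathology lab. Use one slide per biopsy for fluorescence, one for PAS injury scoring, and keep one in reserve.

On 3 to 4 µm sections, start with pH 9 heat retrieval for 20 minutes. Stain TOM20 or ATP5B in far red to minimise autofluorescence, with fluorescein LTL for proximal tubules and DAPI. Stain each pair together, including a reference section and a no-primary control from spare tissue.

Choose 15 to 20 cortical tubules per biopsy using only the LTL channel, keeping injured ones with patchy brush borders. Collect stacks with a 1.4 NA objective at 0.2 µm steps, using Airyscan or deconvolution.

Proximal tubule mitochondria are packed so tightly that cultured-cell macros tend to merge them. Have two readers grade tubules as elongated, intermediate or fragmented against example images, scoring cells cut from base to lumen, since transversely cut rods look like dots. Compare percent fragmented within each kidney's pair, and use the resin blocks for electron microscopy confirmation.

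Ask pathology about time to fixation and wedge versus needle sampling, since either could masquerade as a reperfusion effect.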